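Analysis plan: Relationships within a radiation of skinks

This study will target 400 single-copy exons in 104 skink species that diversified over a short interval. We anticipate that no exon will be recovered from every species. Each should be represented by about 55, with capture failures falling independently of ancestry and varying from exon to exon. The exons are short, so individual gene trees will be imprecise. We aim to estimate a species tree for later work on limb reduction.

Gene trees like these are shaped by incomplete lineage sorting, which makes true gene histories differ, by short alignments, which add estimation error, and by failed capture, which removes tips. The extent and pattern of that removal determine which summary method is appropriate.

In simulations of discordant, noisy genes, hybrid weighted ASTRAL drops below unweighted ASTRAL-III when 80% of species are randomly absent from each gene. Scattered losses of about that size or greater call for Asteroid and unweighted ASTER in addition to ASTRAL-III. At 20–60%, the weighted method is the more accurate of the two. Although all our gene trees will be incomplete, 55 species out of 104 corresponds to 47% missing, unrelated to clade membership. We will therefore follow the standard weighted analysis.

1. We will align each exon and estimate its maximum likelihood tree, including every species recovered for it.

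2. We will leave weak branches uncollapsed. The hybrid method uses support and branch length to decide how much each quartet counts, so it needs no support cutoff.

3. We will compute aBayes supports for each tree in IQ-TREE, using the corresponding alignment, and write the annotated trees with their branch lengths to `genes.tre`.

4. We will pass those supports on unchanged. The command below maps each value s to (3s − 1)/2, taking one third to zero and leaving one as one. Converting them by hand would apply the transformation twice.

5. We will estimate the species tree with `astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`.

6. We will root the result on the outgroup and report its branch supports, together with the software version, the command and the number of species per exon.

This hybrid weighted ASTRAL tree will serve as the study's phylogeny and as the basis for reconstructing limb reduction.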